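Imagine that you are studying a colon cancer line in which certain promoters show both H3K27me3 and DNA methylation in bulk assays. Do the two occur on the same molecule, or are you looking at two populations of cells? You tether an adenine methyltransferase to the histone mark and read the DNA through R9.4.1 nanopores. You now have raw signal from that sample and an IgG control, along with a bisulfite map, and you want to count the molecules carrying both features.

Your answer depends above all on how you call the CpGs. You will be tempted by Megalodon's all-context model, because it prints both modifications. But a pore senses several bases at once, and a methylated adenine changes the signal around a neighbouring CpG. On heavily labelled DNA, that model's CpG calls can be little better than guesses. You would be comparing badly measured labelled molecules with well measured unlabelled ones, and calling the difference biology.

So use a hidden Markov model caller, either Nanopolish or nanoHiMe. Notice that Nanopolish holds up without modelling 6mA at all.

Begin with Guppy's standard high-accuracy basecalling, and align with minimap2. Run `nanopolish index`, followed by `nanopolish call-methylation`. Each score is the natural logarithm of the signal's probability if methylated divided by its probability if unmethylated. At 1.5 or above, say methylated. At −1.5 or below, say unmethylated. Leave everything between out of your fractions, and remember that tightly spaced CpGs share a call.

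Now turn to the adenines. Score them with nanoHiMe in windows of around fifty bases, since going shorter costs accuracy. Start at a stringent log-likelihood ratio of 32 and vary it. At each value, divide the fraction of positive windows within peaks in your antibody sample by that in IgG, and balance this ratio against sensitivity.

Then match the calls by read identifier and position. At each promoter, you can now count how often labelled molecules are also CpG methylated.

Before believing the count, compare with bisulfite inside and outside labelled domains, using both correlation and mean signed difference. A genome-wide figure can hide local errors, and we cannot assume their direction. This advice has a thin evidence base, covering one Megalodon model, and it tells you nothing about R10, Dorado or Remora.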